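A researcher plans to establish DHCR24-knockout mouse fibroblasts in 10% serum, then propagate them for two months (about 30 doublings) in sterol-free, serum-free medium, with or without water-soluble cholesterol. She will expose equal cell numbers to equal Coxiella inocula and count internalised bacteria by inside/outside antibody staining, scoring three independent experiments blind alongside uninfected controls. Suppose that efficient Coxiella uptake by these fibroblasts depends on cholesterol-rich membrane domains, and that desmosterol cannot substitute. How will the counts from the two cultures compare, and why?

Let's follow one fibroblast out of serum. It starts with plenty of cholesterol from lipoproteins, in its membranes and stored as esters. Once in sterol-free medium, it turns up sterol synthesis, but without DHCR24 the pathway stops at desmosterol. Could it keep enough old cholesterol to hide the requirement? Each division roughly halves its inheritance, so thirty doublings give about a billionfold dilution. We would need a sizeable fraction of the original cholesterol to maintain those domains, and essentially none remains. The medium offers no replacement, so the cell now lives with desmosterol in its membranes.

Its sister in the supplemented culture goes through the same adaptation to life without serum, but keeps receiving cholesterol, usually from a cyclodextrin carrier that delivers it straight to the plasma membrane. That bypasses the missing enzyme, so this cell maintains its cholesterol-rich domains.

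Now we plate both cells and add bacteria. Might our depleted cell regain cholesterol during these last hours? It would readily take up lipoproteins if offered serum, but the stated culture conditions supply none. Traces accompanying a washed inoculum should be tiny beside the amount needed to rebuild a plasma membrane's sterol pool. Nor can the cell recover by synthesis while it waits, as it could after brief chemical extraction. It is still depleted when Coxiella arrives.

Bacteria may then attach to either cell, but under our supposition only the supplemented one has the domains for efficient entry. Inside/outside staining separates those that entered from those merely stuck to the surface.

We therefore expect clearly fewer internalised bacteria per cell without cholesterol, and efficient uptake with it, because desmosterol has replaced cholesterol and cannot do this job. The lower count needn't be zero, since less efficient entry routes may remain.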